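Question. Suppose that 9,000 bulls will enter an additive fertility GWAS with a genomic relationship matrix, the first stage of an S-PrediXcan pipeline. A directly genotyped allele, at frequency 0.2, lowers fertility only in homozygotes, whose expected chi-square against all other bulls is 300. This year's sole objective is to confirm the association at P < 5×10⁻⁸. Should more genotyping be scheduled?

Model answer. Relatedness could create false associations, but the relationship matrix accounts for it.

The plan fits a straight line to a response shaped like a step, which wastes signal. In fertility mapping, this can hide recessive loci from S-PrediXcan and colocalization, and is the reason for giving those tools recessive statistics. To change this decision, however, the loss must bring the locus near or below the threshold.

Additive coding retains about 2q/(1+q) of the chi-square, where q is the allele frequency. At 0.2, that is one third, leaving about 100. The threshold corresponds to about 30, so detection remains almost certain, and recoding would give the same yes-or-no answer. Schedule no further genotyping, and run the additive scan on the 9,000 bulls as planned.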